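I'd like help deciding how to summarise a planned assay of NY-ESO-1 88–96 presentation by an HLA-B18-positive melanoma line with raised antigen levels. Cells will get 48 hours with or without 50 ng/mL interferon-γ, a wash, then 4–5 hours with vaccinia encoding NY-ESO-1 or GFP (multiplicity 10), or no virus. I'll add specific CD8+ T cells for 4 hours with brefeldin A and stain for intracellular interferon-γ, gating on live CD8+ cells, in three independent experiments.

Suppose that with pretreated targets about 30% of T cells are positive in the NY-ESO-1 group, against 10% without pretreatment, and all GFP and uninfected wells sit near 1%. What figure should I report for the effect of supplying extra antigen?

I first need the comparison that isolates extra antigen. That is NY-ESO-1 virus against GFP virus within the same pretreatment. Comparing 30% with 10% instead tells me what interferon-γ does when extra antigen is already present.

I do wonder whether vaccinia itself changes processing, since it shuts down host protein synthesis and delivers antigen as newly made protein. But the GFP virus imposes the same infection and leaves responses at the uninfected level of 1%, so infection alone does not reveal the epitope. The vector could still affect how efficiently the added protein is presented, which limits extrapolation to other delivery methods. To overturn the reading, though, it would have to supply nearly the whole response through some effect absent from the GFP wells, and I see little reason to expect that.

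Could leftover interferon-γ inflate the pretreated result? The cells are washed, the stain is intracellular and gated on CD8+ cells, and the pretreated controls also sit at 1%, so I can dismiss that.

That leaves the arithmetic. Subtraction gives 29 percentage points with pretreatment and 9 without. Averaging these to 19 would describe neither condition. I would also avoid quoting 30-fold and 10-fold, because the 1% denominator may be mostly assay background, and the fraction of responding T cells is not proportional to the number of peptide–HLA complexes.

So I would report two figures: supplying extra NY-ESO-1 by vaccinia raised the responding fraction by about 29 percentage points with interferon-γ pretreatment and about 9 without, each relative to its matched GFP control. The roughly 20-point difference shows that the effect depends on pretreatment, which alone produced no detectable recognition. I would calculate these differences within each experiment and show all three values with their mean.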